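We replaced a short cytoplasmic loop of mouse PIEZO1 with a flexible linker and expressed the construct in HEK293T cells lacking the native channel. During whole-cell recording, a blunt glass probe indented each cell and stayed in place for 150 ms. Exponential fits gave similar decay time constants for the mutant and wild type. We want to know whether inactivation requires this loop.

Current is proportional to the fraction of channels not inactivated, multiplied by their open probability. A stationary probe fixes displacement, so force falls as the cell relaxes, probably lowering that probability. Current can therefore decay normally despite badly impaired inactivation.

To isolate the first factor, sustain the stimulus with cell-attached pressure clamp. Apply 500 ms steps near −60 mmHg and divide peak by final current. Clear the loop only if this ratio and channel availability after conditioning suction both match wild type. Evidence varies between laboratories, so compare both stimuli on your constructs.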